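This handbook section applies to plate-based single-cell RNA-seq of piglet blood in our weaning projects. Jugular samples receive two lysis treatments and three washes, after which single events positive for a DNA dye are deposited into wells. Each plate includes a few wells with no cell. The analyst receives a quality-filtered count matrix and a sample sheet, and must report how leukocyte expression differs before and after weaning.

The DNA gate shows that a nucleus is present, but it cannot show that the leukocyte arrived alone. Pig red cells and reticulocytes have no nuclei and can share its droplet, adding globin RNA to a well that still passes filtering. In mouse blood this can involve some two-fifths of wells. That figure is loosely established, so determine the rate in pigs yourself.

1. Find the adult alpha and beta globin genes in the pig annotation, and average their log(counts per million + 1) values for each well. Also divide globin counts by total counts, which shows how much of the library they occupy.

2. Make histograms of the average and of the individual genes. A peak near zero with distinct higher peaks, shared across genes, points to accompanying red cells. A uniform level that also appears in no-cell wells points to ambient RNA, which needs a different correction.

3. Place tier boundaries in the dips between peaks. Do not borrow thresholds, because depth and scaling move the peaks. Where no dips appear, carry the continuous value forward.

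4. Keep every well with a clear leukocyte identity and sufficient non-globin depth. Globin alone does not make the sorted cell erythroid, and removing all positives could sacrifice much of the experiment.

5. Enter tier as a covariate in tests of expression and of detected gene number. This is the central step, because reads lost to globin can distort both outcomes. Code tier as a category, since it may reflect red-cell maturity as well as number.

6. Count the tiers within each piglet, plate and time point to expose confounding. Verify that clusters do not follow tiers, and repeat the weaning comparison in globin-free wells, because the benefit of adjustment is unproven.

Before a large collection, consider piloting an exclusion gate with an erythroid antibody validated for pigs, and check whether it reduces globin.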